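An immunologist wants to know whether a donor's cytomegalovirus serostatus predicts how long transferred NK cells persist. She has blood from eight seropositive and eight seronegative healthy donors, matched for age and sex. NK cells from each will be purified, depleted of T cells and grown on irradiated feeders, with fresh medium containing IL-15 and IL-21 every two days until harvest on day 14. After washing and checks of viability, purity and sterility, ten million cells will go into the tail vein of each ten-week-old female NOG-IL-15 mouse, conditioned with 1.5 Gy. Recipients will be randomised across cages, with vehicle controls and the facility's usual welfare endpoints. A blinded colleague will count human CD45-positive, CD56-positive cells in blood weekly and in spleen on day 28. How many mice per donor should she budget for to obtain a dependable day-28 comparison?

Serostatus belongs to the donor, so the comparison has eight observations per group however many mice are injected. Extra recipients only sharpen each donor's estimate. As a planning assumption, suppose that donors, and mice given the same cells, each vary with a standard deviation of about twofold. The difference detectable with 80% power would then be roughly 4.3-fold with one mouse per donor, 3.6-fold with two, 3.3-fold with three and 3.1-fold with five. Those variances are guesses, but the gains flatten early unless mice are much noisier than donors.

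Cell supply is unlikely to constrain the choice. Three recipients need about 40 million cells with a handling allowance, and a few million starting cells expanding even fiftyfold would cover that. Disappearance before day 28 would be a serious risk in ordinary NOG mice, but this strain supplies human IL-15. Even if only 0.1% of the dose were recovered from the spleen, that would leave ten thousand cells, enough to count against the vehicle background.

Those figures assume that any losses are unrelated to the donor. Would that hold when each mouse receives ten million freshly activated cells? If one donor's product is toxic, all its recipients could go together, and spares would not help. Reasoning raises that possibility, but the pattern has emerged only by experiment, and the data are still few. Cells kept in cytokines until harvest can cause sharp, donor-dependent weight loss in the first two days, worsened by irradiation, which this strain tolerates poorly at 1.5 Gy. Resting the cells usually helps, although laboratories differ in what they find and she should verify it.

The plan should be to withdraw all cytokines, including IL-15, for the last two days of every culture and to condition with 0.9 Gy. She should first pilot each donor's cells against irradiation-only mice, weighing daily, and lengthen everyone's rest towards four days if the cells still cause weight loss and viability allows. She can then budget three mice per donor, 48 plus pilot animals and controls, and compare sixteen donor means.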